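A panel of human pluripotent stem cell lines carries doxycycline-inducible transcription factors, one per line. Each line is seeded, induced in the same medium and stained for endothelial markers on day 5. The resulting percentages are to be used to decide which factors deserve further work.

Every score comes from one medium and one plating. Conversion depends on factor, medium and handling together, and factors respond differently, so shared conditions do not cancel out. Replating can lift SOX17 from a few percent VE-cadherin-positive to nearly half, though evidence comes mainly from one line. Plain DMEM/F12 can roughly triple ETV2 conversion relative to LaSR basal.

Therefore, induce each factor in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and replated on day 2 at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Rank only afterwards.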